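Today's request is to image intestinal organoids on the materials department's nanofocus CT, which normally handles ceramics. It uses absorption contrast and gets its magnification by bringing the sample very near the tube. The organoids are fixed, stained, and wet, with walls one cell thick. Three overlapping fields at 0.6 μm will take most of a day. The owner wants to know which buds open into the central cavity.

The ceramics routine relies on a stiff holder and software registration, but these walls are soft. Hours beside the tube expose them to radiant heat, and a sagging wall could make an open bud look closed. Registration cannot reopen it, and a longer warm-up will not help with heat that keeps coming.

My priority is therefore a jacket of reflective Mylar, which blocks much of that radiation while letting X-rays through. I will set the organoids in just-melted cocoa butter in a 4 mm straw, apply a few snug layers, and tape them clear of all three fields. After checking a full rotation and letting everything settle, I will compare matching projections several minutes apart. Any creep means more layers or more distance.

I need no special filter for fat crystals, since the butter should look featureless at this scale. Thresholding comes first.

Evidence for the jacket is thin, so I will run a spare jacketed, then bare. I also want histology and confocal views of unstained siblings, because preparation itself can collapse cavities.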